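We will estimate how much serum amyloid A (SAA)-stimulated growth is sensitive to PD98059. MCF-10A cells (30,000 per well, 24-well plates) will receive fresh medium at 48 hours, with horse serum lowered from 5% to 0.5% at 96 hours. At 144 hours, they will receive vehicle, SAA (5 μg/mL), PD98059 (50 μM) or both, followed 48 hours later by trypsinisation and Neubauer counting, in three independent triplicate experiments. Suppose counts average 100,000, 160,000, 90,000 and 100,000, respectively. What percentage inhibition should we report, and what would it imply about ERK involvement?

The quantity of interest is the growth added by SAA, measured against the appropriate baseline. Without inhibitor, SAA adds 160,000 − 100,000 = 60,000 cells. With inhibitor, it adds 100,000 − 90,000 = 10,000. Comparing the combination with vehicle alone would suggest complete inhibition, while comparing the two SAA totals would give 37.5%, but neither isolates the SAA response.

One concern is that PD98059 simply suppresses growth or survival generally. Alone, however, it lowers counts by only 10%. The same proportional effect on SAA-treated wells would leave 144,000 cells, far above the 100,000 observed. Crowding after eight days is also an unlikely explanation, since the wells demonstrably accommodate 160,000 cells.

Specificity sets a modest limit on interpretation. PD98059 blocks MEK activation upstream of ERK1/2, but at 50 μM it can also affect MEK5–ERK5 and the aryl hydrocarbon receptor. MEK–ERK1/2 remains the likeliest target, given its central role in MCF-10A proliferation, although phospho-ERK measurements and an unrelated MEK inhibitor would strengthen that attribution.

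The value to report is 100 × (1 − 10,000/60,000), or about 83% inhibition of the SAA-induced increase in cell number. Using fold changes, 1.60 versus 1.11, gives a very similar 81%. This supports the conclusion that most of the response requires MEK–ERK activity. It does not by itself show that SAA activates ERK directly, and the small remainder does not establish an ERK-independent pathway.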